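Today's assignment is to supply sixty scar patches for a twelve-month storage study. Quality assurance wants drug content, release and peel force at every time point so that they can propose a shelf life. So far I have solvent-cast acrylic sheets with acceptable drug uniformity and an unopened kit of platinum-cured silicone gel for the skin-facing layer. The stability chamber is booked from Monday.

The usual first move is to laminate precured gel onto the sheets, but it can detach on removal, and I could spend a year testing unusable patches. Instead, I will dry the acrylic to under 1% residual solvent, spread freshly mixed liquid silicone onto it and cure it there at 80 °C for 20 minutes. Leftover solvent and thin coats both risk incomplete cure, so I will apply 15–20 mg/cm², treating 10 as marginal. Nothing enters the chamber until samples peel from a test surface without leaving silicone.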